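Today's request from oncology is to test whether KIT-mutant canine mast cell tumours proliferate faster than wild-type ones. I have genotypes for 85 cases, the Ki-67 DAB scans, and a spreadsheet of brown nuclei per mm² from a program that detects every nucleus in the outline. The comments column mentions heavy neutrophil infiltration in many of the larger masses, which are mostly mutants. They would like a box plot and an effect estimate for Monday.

The neutrophils are concentrated in the mutants. Their weak, nonspecific browning could create an apparent genotype effect, even per mm², so I need to rescore first.

I'll bin nuclei by mean central DAB, initially calling values under 70 strong (0 is darkest, 255 lightest). On inflamed slides, I'll shift that boundary until neutrophils drop out and convincing tumour nuclei survive. Then I'll compare strong nuclei per tumour mm² between genotypes, with and without cases whose inflammatory cells exceed 10% of tumour cells. Dark staining probably favours tumour cells, but confirming that needs double labelling.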